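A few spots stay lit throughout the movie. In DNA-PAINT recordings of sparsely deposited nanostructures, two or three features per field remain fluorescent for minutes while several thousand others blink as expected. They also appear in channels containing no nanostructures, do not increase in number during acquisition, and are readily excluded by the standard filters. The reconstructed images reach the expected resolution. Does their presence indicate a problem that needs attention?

No, two or three persistent spots among several thousand blinking ones is normal for DNA-PAINT. Because they also appear without nanostructures, they are most likely fluorescent specks in or on the coverslip, or small aggregates stuck to the surface. They aren't accumulating, your filters remove them, and the resolution is as expected, so there is no reason to change the preparation.

Keep excluding them with the same settings across datasets. Discard any nanostructure close enough to overlap one, since the extra light can bias its localizations and event counts. If you pick drift markers automatically, make sure these spots aren't selected by accident, as they may bleach or wobble.

It would only be worth revisiting if their number rose markedly or began growing during acquisition. In that case, spin down the imager stock, filter the buffers and check the coverslip cleaning and passivation. For now, carry on imaging.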